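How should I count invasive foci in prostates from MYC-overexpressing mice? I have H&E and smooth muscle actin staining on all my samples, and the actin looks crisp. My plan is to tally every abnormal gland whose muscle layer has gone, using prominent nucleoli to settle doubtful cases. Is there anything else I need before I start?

You need keratin 5 or p63 on adjacent sections. Cribriform glands in these mice commonly lose their muscle coat while remaining in situ, so your tally would run high. Call a focus definite carcinoma only if it infiltrates stroma or fat and has no basal cells at all. Check that nearby benign glands stain, and verify the absence on another level. List small buds from cribriform glands separately as apparent microinvasion. Also drop the nucleoli tiebreaker, because those buds are less atypical than the intraepithelial lesions that precede them.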